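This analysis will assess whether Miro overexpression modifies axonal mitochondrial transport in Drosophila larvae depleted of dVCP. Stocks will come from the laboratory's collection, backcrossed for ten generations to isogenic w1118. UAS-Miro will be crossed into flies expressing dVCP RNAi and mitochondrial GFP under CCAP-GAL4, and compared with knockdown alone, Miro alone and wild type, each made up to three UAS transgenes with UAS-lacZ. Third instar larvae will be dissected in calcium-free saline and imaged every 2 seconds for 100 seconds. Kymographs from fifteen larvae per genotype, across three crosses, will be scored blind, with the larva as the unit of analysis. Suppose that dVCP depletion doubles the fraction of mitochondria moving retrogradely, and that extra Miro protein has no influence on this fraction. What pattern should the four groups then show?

Let's ask what separates knockdown plus Miro from knockdown alone, apart from Miro protein. The extra transgene could bring background modifiers that weaken the phenotype and resemble rescue. But ten backcrosses leave roughly 0.1% of the unlinked donor genome, plus a segment around each insertion. We would need a strong modifier in that remnant, acting in a single copy, to erase much of a twofold effect. That is possible but unlikely.

We might also worry that another UAS construct competes for GAL4 and weakens the RNAi. Here, though, we are comparing GFP, RNAi and Miro with GFP, RNAi and lacZ. Both carry three UAS transgenes, as do the other groups, so any dilution should largely cancel. Differences in UAS site number could leave a residual, but hardly one that mimics substantial rescue.

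We therefore expect two levels. Wild type and Miro alone should share the baseline retrograde fraction, while knockdown alone and knockdown plus Miro should both sit at about twice that. If baseline were 15%, for illustration, we would see about 15%, 15%, 30% and 30%, respectively. That is a knockdown effect with no Miro effect, no interaction and no apparent rescue.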